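Dear student,

When real exceptions are scarce, a modest error rate can supply most of the apparent ones. Malaria researchers often call a gene essential if they cannot disrupt it. Yet disruption sometimes fails for technical reasons, which recur on repetition. In families where few genes are essential, these failures can dominate the list, and it takes independent evidence to sort them. Now consider your plan.

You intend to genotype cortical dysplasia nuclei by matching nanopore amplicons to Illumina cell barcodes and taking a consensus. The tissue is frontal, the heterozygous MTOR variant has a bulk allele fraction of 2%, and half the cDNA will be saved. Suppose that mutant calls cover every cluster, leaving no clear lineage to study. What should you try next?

Your normal nuclei, about 96% of the total, correspond to the dispensable genes. Miscalling some could make every lineage look affected. The mechanism differs, perhaps involving PCR chimeras or tag errors, but I would distrust simple repetition here too.

Consensus calling can leave far more mutants than the 2–4% you should expect. Build a strict set, requiring each barcode and molecular identifier (UMI) pair to occur in the Illumina MTOR reads. Let that decide which cell types are carriers, and reserve your original calls for expression comparisons within them. Labs disagree about microglia, so if any remain mutant, test their DNA before discarding them.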